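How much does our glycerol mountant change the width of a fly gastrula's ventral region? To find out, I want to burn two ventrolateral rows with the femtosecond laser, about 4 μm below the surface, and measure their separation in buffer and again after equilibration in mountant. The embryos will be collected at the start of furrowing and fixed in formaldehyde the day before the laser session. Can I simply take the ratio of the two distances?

Measure between the same pair of burns in three dimensions both times, so that a change in the embryo's tilt does not look like a change in width. The ratio then gives you what you want.

Burn depth becomes a concern when cautery has to restrain living, gastrulating fly tissue. There, bench experience is that anchors a few micrometres below the surface resist and then detach as invagination proceeds. Your embryos will already be fixed. Nothing is contracting, and the burns are simply landmarks within the specimen, with no load to bear. Your chosen depth is fine.

Make the two rows at 4 μm and acquire a stack in buffer. Choose several recognizable pairs of spots facing each other across the midline, and record their separations. Exchange into mountant, let the embryo equilibrate as you normally would, and measure those pairs again. Divide each final distance by its starting value, average within each embryo, and report the percentage change in width as 100 × (ratio − 1).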